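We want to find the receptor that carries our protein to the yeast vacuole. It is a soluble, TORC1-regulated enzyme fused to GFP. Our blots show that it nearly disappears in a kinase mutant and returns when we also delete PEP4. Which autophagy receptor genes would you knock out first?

Your enzyme responds to TORC1, whose activity may shift when vacuolar amino acid recycling stops. PEP4 deletion could therefore restore it without any delivery being involved. This mechanism is unproven, but there may be no receptor to find.

First locate the double mutant's GFP against a CMAC vacuolar stain. Then check the kinase mutant for luminal fluorescence and Pep4-dependent free GFP near 27 kDa. Compare band mobility with and without phosphatase, since lost phosphorylation would suggest upstream rescue. Begin receptor knockouts once you see both vacuolar accumulation and GFP release.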